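This entry covers locating and quantifying a phosphorylated product in bacteria fed fluoride for a day or two. The usual approach of extracting the pellet and discarding the medium can make a working pathway look inactive. In engineered *Pseudomonas putida* in glucose minimal medium with NaF, the fluorosugar phosphate 5′-FDRP accumulates in the supernatant, while cell extracts contain almost none.

Charge limits diffusion only across an intact membrane. A day in 10 mM NaF damages *P. putida* membranes, even though growth can look normal. The damage comes from fluoride itself, rather than salt stress or the engineered pathway. Leakage from damaged or dead cells probably accounts for at least some of the released product. Export from intact cells is also possible and would explain the nearly empty pellets.

Whatever the route, analyze both fractions by LC–MS. Sample before adding fluoride and then over time, for example taking 2 mL at 2, 24, and 48 hours and centrifuging at 5000 × g for 10 minutes. Calibrate for low concentrations: with a productive enzyme pairing, expect on the order of 0.1 µg of extracellular product per mg of dry cells, which is submicromolar at 1 g/L of biomass.

One way to extract pellets is to wash once in 50 mM phosphate buffer, then extract three times with 0.5 mL of 60% ethanol containing 10 mM ammonium acetate (pH 7.2), at 78 °C for 1 minute each. Analyze the wash too, and spike pellets to measure recovery, since handling losses would exaggerate the extracellular share. That share is M/(M + W + P), where M, W, and P are the recovery-corrected amounts in medium, wash, and pellet from the same culture volume. If the pellet is below the quantification limit, substitute that limit and report a lower bound.

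One way to assess membranes is propidium iodide staining at 24 hours, comparing NaF, equimolar NaCl, and no added salt in producers and nonproducers. Staining reveals damage without identifying the product's exit route.

Pellet extracts do contain measurable amounts of the uncharged precursor 5′-FDA when cells express only the fluorinase, so locate each metabolite separately. With other hosts, other sugar phosphates, lower fluoride doses, or incubations under 2 hours, save the supernatant anyway and compare both fractions before committing to a large series. For 5′-FDRP in fluoride-fed *P. putida*, measure both by default and treat the supernatant as the main pool.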